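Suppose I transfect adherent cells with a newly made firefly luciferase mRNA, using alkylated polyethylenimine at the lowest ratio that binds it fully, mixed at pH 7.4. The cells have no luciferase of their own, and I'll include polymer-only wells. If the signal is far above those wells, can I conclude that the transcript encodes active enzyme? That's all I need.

Best answer: A carrier dosed just to the binding point may leave particles clumped, and clumps probably sink and inflate the delivered dose. With this polymer class, low ratios can thus be unusually bright and toxic despite excellent encapsulation and charge. Comparing potency or viability would call for sizing and an acidic-mixing control.

But that effect changes only how much RNA arrives and how the cells fare. Your question is whether the RNA works at all, and no amount of extra delivery makes active luciferase from a transcript that can't encode it. Run the plan as written, and take a clear signal as a yes.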